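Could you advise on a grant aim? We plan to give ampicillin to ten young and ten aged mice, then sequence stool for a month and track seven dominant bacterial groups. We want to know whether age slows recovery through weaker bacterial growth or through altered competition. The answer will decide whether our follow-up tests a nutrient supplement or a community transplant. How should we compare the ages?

Budget for total load on every sample, because your choice hinges on growth rates. Log-ratio Lotka-Volterra models assume unchanging load. Under large swings, their growth rates can disagree completely with an absolute-abundance fit, even as interactions and antibiotic effects remain comparable. How often this happens is open, since it is known from only one set of antibiotic-treated mouse data. Here, it could pass for an effect of age.

Within each age group, divide loads by their mean and compute the variance. Fit ridge models to both log-ratios and proportions times scaled load, using one steady, always-detected reference for both ages. Subtract the reference's absolute parameters from the others, and correlate the models separately for growth, interactions and drug effects. Repeat with mice withheld and penalties changed.

Compare ages only on parameters that keep their sign and rank and agree across models, however low the variance. If either group's variance is about 1 or more, an approximate threshold, keep log-ratio growth rates out of the choice between supplement and transplant.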